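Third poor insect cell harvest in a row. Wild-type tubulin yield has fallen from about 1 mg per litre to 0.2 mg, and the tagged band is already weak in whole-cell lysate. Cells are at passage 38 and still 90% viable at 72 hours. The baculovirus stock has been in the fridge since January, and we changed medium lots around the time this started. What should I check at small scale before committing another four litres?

Check the virus first, because it has probably lost titre in the fridge. Well-infected cells are usually losing viability by 72 hours, and the weak lysate band puts the problem before purification. Cell age is my second suspect and the medium third.

Set up 25 to 50 ml cultures at your usual infection density:

- Test the stock at your normal dose, five times and twenty times that, alongside an uninfected flask. Rescue at higher doses points to low titre.
- Infect low-passage cells at the normal dose, borrowing some if necessary. If they do better, thaw a new vial.
- Try the old medium lot or a different one, and switch if expression recovers.

Measure cell count, diameter and viability daily. Well-infected cells stop dividing within about a day and swell by roughly 20%, so continued doubling gives you an early answer. Blot equal cell numbers for the tag at 48 and 72 hours, with an old good sample if you have one.

I'd also transfect fresh, verified bacmid today, since reaching P2 takes about two weeks. Amplify at an MOI of 0.1 or less. Avoid reamplifying the old stock, especially if cells swell without expressing, which suggests insert loss.

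Commit the four litres once a small culture gives a strong band, and freeze aliquots of infected cells so you have a stock that keeps.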